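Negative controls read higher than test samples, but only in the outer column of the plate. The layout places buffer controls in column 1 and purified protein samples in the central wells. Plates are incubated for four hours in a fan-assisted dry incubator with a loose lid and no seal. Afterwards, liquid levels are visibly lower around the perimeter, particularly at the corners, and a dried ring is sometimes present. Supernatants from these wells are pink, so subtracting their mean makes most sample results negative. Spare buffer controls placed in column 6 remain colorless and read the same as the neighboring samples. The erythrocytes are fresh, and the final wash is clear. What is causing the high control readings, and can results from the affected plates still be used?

The cause is evaporation. The fan dries the perimeter wells, concentrating the salt and stranding cells in a dried ring, where they lyse. The pink color is real hemoglobin, made more concentrated by the lost volume, and the colorless controls in column 6 show that your cells and buffer are fine.

You can probably use the interior results from plates that have those spare controls:

1. Exclude all perimeter wells, documenting volume loss as the reason, and check the next ring inward for low levels or raised readings.
2. Recalculate using the column 6 controls from the same plate. Percent hemolysis is 100 times (sample minus buffer) divided by (total lysis minus buffer).
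3. Check where the total lysis controls sat. If they were on the edge, their readings may be inflated, so report only absorbances relative to buffer.

Plates without interior buffer controls can show qualitatively that samples caused no obvious lysis, but repeat them if you need numbers. Samples that match column 6 show no detectable hemolysis under these conditions, and small negative values around that baseline are ordinary scatter.

For the next run:

1. Apply an adhesive seal, pressing firmly around the edges, and peel it off slowly to avoid splashes.
2. Fill the outer wells with 200 µL of PBS and use only the inner 60, assuming a 96-well plate.
3. Spread at least four buffer controls and three 0.1% Triton X-100 controls among the samples.
4. Put the plate in a closed box with damp paper towels, prewarmed to the incubation temperature.

To confirm the fix, incubate one sealed plate with cells and buffer in every well for four hours. Edge and center should read alike, and weighing it before and after should show almost no loss. If a gradient persists, incubate in capped tubes and transfer the supernatants to a plate for reading.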